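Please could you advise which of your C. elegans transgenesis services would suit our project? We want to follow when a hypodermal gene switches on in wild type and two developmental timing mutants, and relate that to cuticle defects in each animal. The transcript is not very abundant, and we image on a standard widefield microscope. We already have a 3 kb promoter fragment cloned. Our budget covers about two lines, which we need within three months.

I would choose an integrated multicopy reporter, with your 3 kb promoter driving nuclear GFP. Multiple copies give a weak promoter the best chance on widefield, and nuclear signal stands out from gut autofluorescence.

Order two independent integrants in wild type, outcross them, and cross each into both mutants so you compare identical insertions. Some multicopy hypodermal reporters suppress precocious alae in lin-42 nulls. Yours may be harmless, but compare each mutant's cuticle defects by DIC with and without it, and use a line that leaves them unchanged. Avoid the rol-6 marker, which distorts the cuticle. Three months is tight with crosses, so confirm delivery dates and check the arrays for expression before integration. They also provide a usable, though mosaic, fallback.

A CRISPR knock-in is better if regulation involves introns or the 3' UTR, as is common for timing genes, but may be too dim. Single-copy insertion suits comparing levels if the promoter proves strong.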